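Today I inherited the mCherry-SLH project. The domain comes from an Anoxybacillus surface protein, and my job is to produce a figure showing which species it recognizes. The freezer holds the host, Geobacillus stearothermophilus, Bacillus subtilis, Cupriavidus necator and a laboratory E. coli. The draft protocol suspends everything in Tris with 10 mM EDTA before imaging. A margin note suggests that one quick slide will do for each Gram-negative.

What would a dark slide tell me? Either the cell never bound the probe, or my buffer abolished the binding. I tend to think of EDTA as letting proteins in, but it does so by releasing lipopolysaccharide, and it disrupts S-layers too. My ligand could leave with the washes.

So five species means ten suspensions before controls, one untreated and one treated from each culture. Skimping on the Gram-negatives would merely confirm my expectations. They should lack the textbook SLH ligand, yet could offer another on the outside.

I will start with 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, for an hour at 37°C, with or without 10 mM EDTA, then wash twice and inspect unbroken cells. I also need free mCherry and a mutant with the conserved motif arginine changed to alanine, checked first for loss of host labeling.

The figure will show pairs, with membership in the range decided by the untreated image. With such sparse precedent, I cannot guess whether any pair will differ, so I have to look at them all.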